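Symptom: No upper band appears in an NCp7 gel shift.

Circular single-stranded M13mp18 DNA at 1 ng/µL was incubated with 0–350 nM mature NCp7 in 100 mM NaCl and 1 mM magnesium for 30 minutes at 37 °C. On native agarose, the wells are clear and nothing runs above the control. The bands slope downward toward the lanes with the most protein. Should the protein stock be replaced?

Likely cause: The protein is binding and compacting the DNA. A long single-stranded circle is a loose coil. NCp7 bridges its segments, shrinking it enough to outweigh the extra mass and neutralized charge, so the complex outruns free DNA. Looking only for an upper band misses this.

Remedy: Keep the stock and rescore the gel.

1. Multiply ng/µL DNA by three to estimate µM nucleotides. Here, 3 µM divided by 0.35 µM protein gives about nine nucleotides per protein, within the 8–10 range where compaction peaks.
2. Measure each band against the free circle, noting any linear contaminant. Count a progressive gain in mobility as binding with compaction.
3. Repeat with free DNA in both outer lanes to exclude uneven running, and extend the titration past saturation. Use a 25 cm, 1% agarose gel in 0.5× TBE at 3 V/cm for 17–18 hours, staining afterwards.
4. Record smears and well signal separately as aggregation. Diluting both partners together should shift that material toward the fast band.

Confirm individual compact particles by atomic force microscopy or light scattering.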